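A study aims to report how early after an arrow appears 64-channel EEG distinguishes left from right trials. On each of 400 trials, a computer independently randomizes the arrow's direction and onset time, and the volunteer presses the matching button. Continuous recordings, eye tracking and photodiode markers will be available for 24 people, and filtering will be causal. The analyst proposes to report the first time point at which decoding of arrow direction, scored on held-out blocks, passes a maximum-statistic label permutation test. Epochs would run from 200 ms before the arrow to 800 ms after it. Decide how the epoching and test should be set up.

With 400 trials from each of 24 people, you have 9,600 predictions per time point, so chance accuracy has a standard error of roughly half a percentage point, somewhat more with cross-validation. Visual information should reach cortex around 50 to 100 ms after the arrow, which makes it tempting to shorten the epoch and lighten the correction. But if the full second holds about 100 effectively independent tests and a narrow window holds 30, the threshold drops only from about 3.3 to 2.9 standard errors. That is around 0.2 percentage points of accuracy, probably a few milliseconds on a rising visual response.

The button press will produce strong decoding later, but shuffling labels destroys that association too, so the late peak does not set the threshold. Nor can it lend significance to earlier samples, since a pointwise maximum-statistic test supports a claim at each time that passes. Movement signals could be smeared backward by a zero-phase filter, but yours is causal and can only delay them. Saccades driven by the arrow generally take 150 to 200 ms or more, after the expected onset, and the eye tracking already records their timing.

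Anticipation and leftover activity from the previous response may be large beside the first visual signal, but neither predicts an independently randomized direction, so they contribute only noise. The same holds for slow drift, with held-out blocks further separating training from testing. Display lag could amount to a frame or two, and the photodiode removes it.

What remains is that any signal needs time to climb above threshold. The first significant point will tend to follow the true neural onset and includes the filter's delay, but it does answer your question of how early this EEG measurement distinguishes the directions.

Keep the proposal as it stands. Epoch from 200 ms before to 800 ms after the photodiode marker, rerun the held-out decoding with labels permuted within each person, take the maximum group score across time for each permutation, and report the first point exceeding that distribution's 95th percentile.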